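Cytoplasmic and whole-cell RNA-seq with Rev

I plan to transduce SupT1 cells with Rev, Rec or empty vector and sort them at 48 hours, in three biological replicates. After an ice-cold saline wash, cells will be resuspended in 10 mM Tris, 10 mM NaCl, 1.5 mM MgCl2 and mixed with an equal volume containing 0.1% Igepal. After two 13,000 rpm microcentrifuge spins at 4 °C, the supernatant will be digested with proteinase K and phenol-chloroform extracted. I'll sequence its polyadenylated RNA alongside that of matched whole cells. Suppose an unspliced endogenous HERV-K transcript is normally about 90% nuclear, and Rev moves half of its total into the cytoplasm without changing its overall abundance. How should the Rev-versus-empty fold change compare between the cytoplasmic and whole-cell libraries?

Of every 100 copies of the transcript, about 10 are normally cytoplasmic. Rev moves another 50 out of the nucleus, giving 60, while the total stays at 100. One transcript's redistribution will barely affect library normalisation.

Could nuclear RNA in the supernatant be mistaken for export? Cold lysis in a final 0.05% Igepal with magnesium generally leaves nuclei intact, and two hard spins will readily pellet them. Any leakage would also affect both groups, shrinking the fold change. Even if 5% of the nuclear RNA escaped, the comparison would be 62 copies against 14.5, still roughly fourfold. Erasing the effect would take wholesale nuclear rupture, which is unlikely under these conditions.

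The cytoplasmic libraries should therefore show roughly a sixfold increase with Rev over empty vector (a log2 fold change of about 2.6), while the whole-cell libraries should show essentially no change (a log2 fold change near zero). That contrast is the signature of increased export at constant abundance.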